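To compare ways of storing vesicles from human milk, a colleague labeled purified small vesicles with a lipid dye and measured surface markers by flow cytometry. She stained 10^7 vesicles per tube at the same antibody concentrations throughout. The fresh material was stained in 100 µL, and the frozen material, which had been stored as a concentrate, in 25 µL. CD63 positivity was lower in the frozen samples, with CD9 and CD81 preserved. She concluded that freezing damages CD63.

The frozen vesicles were stained in a quarter of the volume. That alone can reduce CD63 positivity around fourfold and leave CD9 and CD81 untouched, and doubling antibody may not compensate. Whether milk vesicles behave this way is not established, so she should check. For each marker, she should stain both materials in 25 and 100 µL, varying antibody and vesicle input, until more antibody, more volume and fewer vesicles no longer raise the isotype-gated percentage. Only a difference that persists under that shared condition can be attributed to storage.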